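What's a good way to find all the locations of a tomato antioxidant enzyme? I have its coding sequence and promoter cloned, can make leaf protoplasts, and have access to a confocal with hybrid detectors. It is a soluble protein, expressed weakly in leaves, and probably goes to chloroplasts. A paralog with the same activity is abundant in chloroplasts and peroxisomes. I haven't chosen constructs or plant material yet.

Best answer: Notice that your protein has a better-expressed twin with an additional address. With pairs like that, the scarce one can go unseen at one site in ordinary cells, and extra sensitivity may not recover it. Why is an open question. The evidence is one Arabidopsis pair, involving mitochondria, so extending it to tomato peroxisomes is a hunch worth checking. The danger is that you see chloroplasts, stop there, and miss a second site.

Choose your plants on the assumption that the paralog could keep that site invisible. Obtain a verified, healthy knockout of it, and transfect knockout and wild-type protoplasts side by side with a native-promoter fusion, placing the tag so that it leaves targeting signals exposed. Also put a strong-promoter version into wild type. About 24 hours later, look for overlap with a peroxisome marker in single optical sections, using the same settings for both genotypes. If only overexpression labels peroxisomes, mistargeting remains possible. If the knockout does too, you have good support for targeting, and should report it along with the background used.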